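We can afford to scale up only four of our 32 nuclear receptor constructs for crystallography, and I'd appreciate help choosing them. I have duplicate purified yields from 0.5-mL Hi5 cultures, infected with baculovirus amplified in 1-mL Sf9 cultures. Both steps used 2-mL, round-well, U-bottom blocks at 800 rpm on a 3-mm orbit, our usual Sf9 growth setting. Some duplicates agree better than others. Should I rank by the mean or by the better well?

These yields reflect the construct, the virus dose and how well the cells stayed suspended. At 800 rpm, Hi5 are likely to settle. So are the Sf9 that made your virus, because infection swells them and sinking speed grows with diameter squared. Neither ranking can separate those effects from construct quality, so I would repeat the screen before committing.

1. Move to 1,200 rpm, which gives a little over twice your present orbital acceleration. Stopping at 1,000 would probably still fall short.
2. Confirm the setting on Hi5 and enlarged, infected Sf9, because it derives from one laboratory and the penalty for slower shaking is unquantified. Directly after stopping, there should be no sediment, and resuspension should not raise the count in the upper liquid. Viability should hold and seals should stay dry.
3. Amplify the viruses again at that speed. Repeating only the Hi5 step would carry uneven stocks forward.
4. Repeat expression at that speed too. Keep each incubation within about four days, breathably sealed at 27 °C and about 70% humidity.
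5. Once duplicates agree and control titers and yields resemble those from flasks, choose your four by mean yield.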